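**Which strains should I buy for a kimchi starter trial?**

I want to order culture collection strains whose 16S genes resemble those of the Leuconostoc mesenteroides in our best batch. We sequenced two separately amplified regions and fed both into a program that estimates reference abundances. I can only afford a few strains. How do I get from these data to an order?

**Best answer:** Most people would order from the combined list, but it can contain spurious candidates. The program fits read counts, so uneven PCR between regions and sequencing errors can pull in extra references.

Rerun the whole community on each region alone, keeping your settings. For all three runs, spread each L. mesenteroides group's frequency evenly over its members, scale the species total to one, and compute exp(−Σ p ln p) from those proportions. Shortlist from the lowest-scoring run. A tighter list can still be wrong, so check it against both regions' reads before paying.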